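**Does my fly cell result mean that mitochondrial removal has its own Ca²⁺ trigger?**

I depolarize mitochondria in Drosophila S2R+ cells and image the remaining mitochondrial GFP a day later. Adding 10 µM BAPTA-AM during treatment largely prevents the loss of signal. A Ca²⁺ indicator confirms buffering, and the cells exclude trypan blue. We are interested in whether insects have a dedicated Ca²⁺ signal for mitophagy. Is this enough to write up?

Your GFP signal falls only after mitochondria pass through the autophagosomes and lysosomes that handle many other cargoes. Anything that halts this common route preserves the signal, and 10 µM BAPTA-AM can do so. Neither your indicator nor trypan blue tests for that.

Before writing, titrate the chelator against autophagic flux. Use vehicle, 2.5, 5 and 10 µM, in resting and depolarized cells, loaded just as for imaging. Split each condition and treat half with bafilomycin A1, starting at 200 nM for roughly 2 h. Blot for Atg8a, the fly counterpart of LC3, and correct for loading. Lipidated Atg8a with bafilomycin minus lipidated Atg8a without it gives the flux. Make sure vehicle cells show a clear increase.

Interpret your images only at doses where that increase remains about as large as in vehicle. If those doses allow normal clearance, the chelator gives you no case for a dedicated signal.

Although 5 µM is a reasonable choice for human RPE1 cells expressing Parkin, it may not transfer to flies, so find your own window.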